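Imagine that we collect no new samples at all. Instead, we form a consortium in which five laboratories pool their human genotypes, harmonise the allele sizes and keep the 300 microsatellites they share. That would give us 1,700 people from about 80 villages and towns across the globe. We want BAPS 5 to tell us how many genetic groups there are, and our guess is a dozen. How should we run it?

Most of you would allow thirty clusters and relax when fewer came back. But with worldwide human microsatellites on this scale, pooled or freshly collected, that can cost you about half the clusters. The search stops short of better answers.

So give it a score to beat. Cluster the whole settlements, ten times with a maximum of thirty, and write down the best log marginal likelihood. Notice that by grouping settlements you have also grouped people. Keep the same people, loci and model, with the default uniform prior, and an individual search with room for those clusters has no excuse for scoring lower.

Are we finished? No, because moving individuals can improve things further. If your implementation lets you, launch the individual search from the settlement partition, still at thirty. Otherwise, take the maximum into the high hundreds, beyond 850 if necessary. Yes, that is half our sample! And don't stop just because new clusters turn up, since they arrive before the score recovers. Keep going until you match or beat the number you wrote down.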